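Dear student,

How much can you tell about something from where it ends up? Spin stallion sperm onto a dense cushion of 40% iodixanol, and healthy cells collect on top. So do dead and DNA-damaged cells, which are also lighter than the cushion, so the supposedly selected band is hardly improved.

Or follow reverse transcriptase as it hops from one template to a second kind. A product of the predicted length looks like success, yet hops between copies of the first template can match it, exaggerating the yield. In both cases, the unwanted thing passes the only test applied. This brings me to your plan.

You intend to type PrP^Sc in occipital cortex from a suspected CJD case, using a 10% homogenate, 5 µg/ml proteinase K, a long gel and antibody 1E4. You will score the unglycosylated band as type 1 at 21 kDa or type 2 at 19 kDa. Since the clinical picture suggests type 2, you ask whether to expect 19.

You may well get it, even if the clinical guess is wrong. Position is your only test, and 19 kDa is your crowded cushion. With 1E4 and so little enzyme, type 1 and protease-sensitive abnormal PrP can both appear there, like those wrong products of the right length. Surprisingly, digesting too little can lower the apparent size, probably because 1E4 highlights a short fragment with little resistance.

An extra density layer rescues the sperm separation, but finer resolution won't rescue yours. Instead, digest equal aliquots at 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C. Read only above 25, where controls of both types are correct and non-CJD brain is blank. If 19 gives way to 21, that supports type 1. Write "type 2" only if it persists and also appears with antibody 3F4.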